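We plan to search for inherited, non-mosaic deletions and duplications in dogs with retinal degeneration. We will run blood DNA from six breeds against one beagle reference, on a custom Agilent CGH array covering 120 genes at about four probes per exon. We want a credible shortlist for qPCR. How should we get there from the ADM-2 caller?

Best answer: Think about who fails the shortlisting step, because nobody will test them afterwards. A criterion suited to showcase positives tends to shut out an entire group of less obvious ones. In virtual drug screening, insisting that a receptor model reproduce a known binding pose can remove the most useful model, possibly because unconventional pockets accommodate other compounds.

Your vulnerable group is single-exon variants, since ADM-2 rewards probe count as well as amplitude. On human arrays, real short variants often sit just above threshold 6, while lengthy low-amplitude artifacts can top 8. Tightening to 8 can forfeit half the true calls and buy little precision. I suspect the same in dogs, in which case you could dismiss the right gene, but that needs checking.

Start at 6, with Fuzzy Zero off and a two-probe minimum. Keep calls where a third of the probes (two in three-probe calls) reach log2 ratios of +0.5 or −0.8, and view every profile, including uncalled exons. Before fixing these settings, use qPCR on some short calls scoring between 6 and 8, and on some that the amplitude filter rejects. Real variants in the first group would show that 8 is too strict. If real ones in the second show compressed ratios, relax the amplitude cutoffs.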